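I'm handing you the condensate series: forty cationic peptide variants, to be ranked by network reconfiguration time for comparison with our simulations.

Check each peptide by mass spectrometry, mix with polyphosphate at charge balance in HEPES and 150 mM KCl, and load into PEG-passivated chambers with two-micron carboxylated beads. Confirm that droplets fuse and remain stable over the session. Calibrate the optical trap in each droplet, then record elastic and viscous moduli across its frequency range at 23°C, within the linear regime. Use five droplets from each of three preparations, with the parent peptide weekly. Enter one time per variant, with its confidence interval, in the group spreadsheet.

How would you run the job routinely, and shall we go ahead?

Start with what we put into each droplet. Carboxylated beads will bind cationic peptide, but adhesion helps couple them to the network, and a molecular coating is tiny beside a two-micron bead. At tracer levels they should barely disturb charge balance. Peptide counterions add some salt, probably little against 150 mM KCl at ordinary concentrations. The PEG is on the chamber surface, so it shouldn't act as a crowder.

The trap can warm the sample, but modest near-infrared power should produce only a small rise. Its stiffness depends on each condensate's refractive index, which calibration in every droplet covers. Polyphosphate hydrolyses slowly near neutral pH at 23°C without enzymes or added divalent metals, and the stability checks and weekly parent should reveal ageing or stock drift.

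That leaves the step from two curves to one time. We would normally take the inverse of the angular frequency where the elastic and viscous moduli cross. That assumes the material relaxes in just one way. Does ours? Chains can relax their shapes before their ionic contacts rearrange, giving a fast mode as well as the slow network mode we want. The fast mode adds to the viscous modulus and pushes the crossing to higher frequency. When the two contribute similar viscosities, even a single clean crossing mostly reports the fast time. Their shares may differ among forty variants, so reproducible crossovers could still give the wrong order.

I would go ahead, fitting both curves simultaneously with two Maxwell modes and keeping one only where the second doesn't meaningfully improve the fit. We rank by the slower time, with an interval bootstrapped over replicates, and record lower frequencies wherever that time is poorly constrained.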